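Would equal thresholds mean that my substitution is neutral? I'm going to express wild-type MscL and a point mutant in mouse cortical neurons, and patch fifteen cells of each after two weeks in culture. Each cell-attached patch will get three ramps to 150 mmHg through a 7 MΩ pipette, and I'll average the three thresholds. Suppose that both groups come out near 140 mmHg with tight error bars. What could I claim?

Best answer: Consider how early in each patch's life you are measuring. Force has to reach a channel through its surroundings, and fresh surroundings may resist the first few pulls. If that resistance sets the reading, both groups will agree, quite precisely, whatever their own sensitivities.

Here the cytoskeleton probably limits the initial membrane stretch. Your result would show that the variants respond similarly in barely disturbed patches. Calling the substitution neutral could mean overlooking a large sensitization, since early scoring can nearly double a sensitive variant's threshold, although that rests on a single mutant.

Early cycles often give small, flickering partial responses that hardly distinguish variants. The mutation's effect appears in full responses, which often replace them after repeated suction. Extend each recording to roughly ten cycles, with recovery between them. Have someone blind to variant and pressure pick out the large, quiet currents that shut sharply on release, rejecting sweeps that don't return to baseline. Average these within each cell, apart from the partial ones, because pooling dilutes any difference. Base your claim on those full thresholds, and report how many patches never converted.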